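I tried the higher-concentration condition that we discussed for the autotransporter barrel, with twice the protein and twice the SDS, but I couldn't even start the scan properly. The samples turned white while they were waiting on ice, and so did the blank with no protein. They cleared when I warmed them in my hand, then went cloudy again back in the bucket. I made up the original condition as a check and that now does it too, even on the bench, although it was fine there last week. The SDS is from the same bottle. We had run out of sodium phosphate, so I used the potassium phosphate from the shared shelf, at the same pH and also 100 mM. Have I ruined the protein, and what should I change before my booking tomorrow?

The potassium phosphate is almost certainly the cause, and your protein is probably fine. Potassium dodecyl sulfate is far less soluble than the sodium salt, so it crystallises even at room temperature and redissolves on warming. That explains the cloudy blank, the clearing in your hand and the failure of your original condition.

Remake the buffer without potassium. Borrow sodium phosphate, or titrate phosphoric acid with NaOH to the same pH and dilute to 100 mM, which keeps you comparable with last week. Check your other components for KCl or KOH. Failing that, HEPES or MOPS adjusted with NaOH will do near neutral pH, but rerun the original condition alongside, and avoid both for far-UV CD. Keep the samples at room temperature, because ordinary SDS also precipitates on ice.

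You can confirm this today by making protein-free blanks at both SDS concentrations in the new buffer. Leave them for half an hour at your scan's starting temperature, ideally 20 to 25°C, beside a potassium blank. Only the potassium one should cloud.

Use fresh protein tomorrow if you have it. To rescue the existing samples, warm them to about 37°C until clear and pass them through a warm desalting column equilibrated in sodium buffer with SDS. Don't spin out the precipitate, as you would remove detergent and possibly protein with it. Recheck the concentration by A280 afterwards. I wouldn't simply start the scan warm in potassium buffer, because any remaining crystals would dissolve during the ramp and could look like a transition.

If your barrel normally shows a heat-dependent gel shift, run boiled and unboiled portions on SDS-PAGE after the exchange, beside untouched stock. The usual shift is good evidence that it is still folded and ready to scan.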